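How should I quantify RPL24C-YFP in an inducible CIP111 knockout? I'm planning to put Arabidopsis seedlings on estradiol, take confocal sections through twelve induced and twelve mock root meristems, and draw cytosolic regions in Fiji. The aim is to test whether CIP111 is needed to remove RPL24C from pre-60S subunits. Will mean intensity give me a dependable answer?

It won't with that fusion. RPL24C-YFP is already about as bright in the cytosol as in the nucleolus, and CIP111 knockout makes the cytosol dimmer. Native RPL24C nevertheless accumulates in cytosolic 60S fractions when OAP1 or CDC48D, other members of the OPNR complex, are knocked out in callus. Waiting for a rise would make you miss retention.

Put YFP-NOG1-1 into your line. Give five-day-old seedlings 5 µM β-estradiol, wait three days, and confirm that CIP111 is lost. Image both groups without changing the settings, subtract background, and look for a cytosolic increase beyond the spread of your mock roots. BUD20-YFP is a working alternative with a different pattern.

Is this sure to answer your question? No. Both reporters do gain cytosolic signal after this knockout, but they are indirect. The idea that NOG1-1 must wait for RPL24C to leave comes from yeast, and its specificity in plants is unsettled. Use YFP-NOG1-1 for your Fiji measurements, and support any statement about RPL24C itself with mass spectrometry of cytosolic 60S fractions.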